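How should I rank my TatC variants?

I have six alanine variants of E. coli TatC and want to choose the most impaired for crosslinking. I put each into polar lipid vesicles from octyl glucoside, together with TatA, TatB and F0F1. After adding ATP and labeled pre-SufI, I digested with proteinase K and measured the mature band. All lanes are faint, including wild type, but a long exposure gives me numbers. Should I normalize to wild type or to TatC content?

Neither will give a meaningful ranking yet, because your wild type is probably at background. Your vesicles lack MPIase, a membrane glycolipid that seems to recruit precursors before TatC inspects their signal. Without it, even functional TatC supports essentially no transport.

Get MPIase purified from E. coli and make one batch of phospholipid liposomes containing 25% MPIase and 25% dioleoylglycerol relative to phospholipid. Add one part to four parts of each TatC preparation, measured as phospholipid, so all receive about 5% of both. Fuse with three rounds of freezing, thawing and sonication, and extrude at 0.4 µm.

When you repeat the assay, include the protected precursor band. Transported SufI can retain its signal peptide, so measuring mature protein alone could make every variant look dead. Divide total protected SufI by input, correct for loading, and then compare with wild type, checking that TatC incorporation is similar.

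The MPIase requirement rests on one laboratory's work, and activity will be modest. Before ranking anything, confirm that wild type clearly exceeds both a Tat-free control and vesicles fused with dioleoylglycerol-only donors.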